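A protein biochemist would naturally assume that a well-folded protein still works after its membrane anchor is trimmed off. Bcl-xL shows otherwise, because it can keep its fold while losing its ability to inhibit a calcium channel. Possibly the anchor positions it or supplies an extra contact.

An immunologist might similarly expect malaria coat protein on beads to represent the parasite. However, antibodies can trigger engulfment of live parasites at much lower concentrations, perhaps helped by the repetitive native surface. Both convenient substitutes leave out a physical setting, and both understate activity.

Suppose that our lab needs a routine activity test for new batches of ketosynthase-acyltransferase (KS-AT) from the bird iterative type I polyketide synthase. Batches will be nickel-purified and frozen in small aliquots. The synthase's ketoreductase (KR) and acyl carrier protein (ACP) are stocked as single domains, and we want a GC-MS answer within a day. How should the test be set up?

The stocked ACP has lost its linkage to the synthase, as Bcl-xL loses its anchor and the coat protein its surface. Relying on it could make us discard good batches. It can be loaded normally and still give no product with active KS, even after boundaries and conditions are varied. Detachment is the suspected reason. Our workaround is empirical and comes from one enzyme: instead of restoring the setting, supply a carrier that naturally works unattached.

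1. Test *E. coli* holo-ACP beside the native carrier from the outset, each at 100 µM holo protein.
2. Verify carrier loading and KS priming by mass spectrometry.
3. Add 5 µM each of KS-AT and KR, 50 µM each of acetyl-CoA and malonyl-CoA, and 4 mM NADPH at pH 7.5. Include no-KS controls, and leave for three hours at room temperature.
4. Heat with 0.35 M KOH at 65 °C for 20 minutes. Acidify, extract, silylate and identify 3-hydroxybutyrate against a standard.
5. Accept KS-dependent product with either carrier as activity. If neither works, consider the KS fragment suspect too, and try the intact enzyme.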